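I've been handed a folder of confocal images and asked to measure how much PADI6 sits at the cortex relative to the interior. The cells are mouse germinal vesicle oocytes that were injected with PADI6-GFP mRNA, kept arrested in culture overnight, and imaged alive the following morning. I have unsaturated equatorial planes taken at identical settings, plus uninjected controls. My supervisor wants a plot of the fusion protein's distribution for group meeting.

Does that overnight step matter? It would if these were paraformaldehyde-fixed whole mounts, where waiting or prolonged staining can give PADI6 a false rim. Reports of that are mixed, so there I would check a prompt one-hour stain against a delayed one. But these oocytes were alive through imaging and never fixed, so that cause is absent.

I'll measure as usual. I'll subtract background using the uninjected cells, exclude the nucleus, and divide the cortical mean by the interior mean. Then I'll plot one point per oocyte and label the result as PADI6-GFP.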